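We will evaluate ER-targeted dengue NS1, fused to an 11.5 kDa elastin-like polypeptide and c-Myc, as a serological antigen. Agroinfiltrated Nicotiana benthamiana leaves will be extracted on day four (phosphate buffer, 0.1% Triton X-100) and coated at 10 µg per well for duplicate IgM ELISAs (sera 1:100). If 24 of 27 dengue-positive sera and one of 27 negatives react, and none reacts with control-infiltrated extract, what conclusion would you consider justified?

What produces colour here is human IgM bound to anything in the well, and most of that 10 µg is leaf protein. So I first wonder about antibodies to plant proteins, plant glycans or Agrobacterium, especially as acute infection can raise broadly reactive IgM. If there were no usable NS1, though, those sera should react about equally with control-infiltrated extract, which also shares the detergent. None does. Antibodies to the elastin-like polypeptide or c-Myc aren't covered by that control, but they would have to occur in most dengue patients and almost no negatives to explain the result. They might account for the single false positive, but hardly for 24 positives.

Could the tag misfold NS1 or cover it? An 11.5 kDa flexible chain is small beside an NS1 subunit of roughly 45 kDa, and the ER provides the disulfide formation and glycosylation that NS1 needs. More decisively, serious masking would remove signal, whereas 24 of 27 patient sera react. Some epitopes could be lost, but the three misses could just as well reflect early sampling or the weak IgM response of secondary infection. Enough of the antigen is evidently recognizable, even though this doesn't prove a fully native structure.

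I also consider antibodies to related flaviviruses, such as Zika, which can recognize dengue NS1. That wouldn't undermine recognition of the plant product, but it limits how far I can extend the specificity beyond these negatives.

I would conclude that the plant-made NS1 fusion is antigenic and detects dengue-associated IgM even in crude extract, with about 89% sensitivity and 96% specificity in this panel. The 95% intervals are roughly 71 to 98% and 81 to nearly 100%. That justifies calling it a promising serological antigen, with sera from other flavivirus infections and febrile illnesses as the next step towards diagnostic use.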